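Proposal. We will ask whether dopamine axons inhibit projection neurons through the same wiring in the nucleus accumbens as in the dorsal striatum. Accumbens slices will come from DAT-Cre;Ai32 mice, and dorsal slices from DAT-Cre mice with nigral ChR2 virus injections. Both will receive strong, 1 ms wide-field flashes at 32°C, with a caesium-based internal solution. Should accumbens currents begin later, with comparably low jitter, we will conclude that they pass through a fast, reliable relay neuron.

Review. This inference assigns all extra time to an extra link, although the two chains are started by different means. Time lost at the start counts towards the total just as time lost in a relay does. If the loss is the same on each trial, it adds no variability, whereas an additional synapse usually adds some.

The start here is light-driven firing, which is probably slower with Ai32 because expression is lower. That bias runs in the direction of the hypothesis, so the applicants could announce a relay neuron that does not exist.

A reporter allele can delay these currents relative to a virus, in both dorsal and ventral striatum, and in dorsal striatum at least it does so without detectably increasing their jitter. The proposed outcome is thus what a direct connection could well produce. I ask for an established monosynaptic connection to be recorded as a benchmark, also using Ai32, with matched light and temperature. Latency and its standard deviation should be taken from single sweeps in each cell. Matching latency and low jitter would support direct transmission. If jitter rises or failures appear, the applicants should vary light power to test for marginal stimulation before arguing for a relay.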